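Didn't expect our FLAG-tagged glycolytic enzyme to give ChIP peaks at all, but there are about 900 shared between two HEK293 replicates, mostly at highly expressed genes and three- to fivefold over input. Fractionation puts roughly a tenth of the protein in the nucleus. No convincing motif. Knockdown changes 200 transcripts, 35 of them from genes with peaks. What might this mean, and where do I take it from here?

My best bet is that most of these peaks reflect the tendency of highly expressed genes to turn up in unrelated ChIPs, so exceeding input doesn't establish binding. Modest enrichment without a motif fits that, and the artefact reproduces well. Indirect recruitment through transcription machinery or nascent RNA is the next possibility.

The other evidence doesn't settle it. A tenth in the nucleus could include cytoplasmic carryover, so blot the fractions for tubulin. Knocking down glycolysis can change transcription through metabolism, and the 35 overlapping genes need comparing with a background matched for expression. Also plot ChIP and input separately over the peaks, because a dip in input can inflate the ratio.

The most useful next experiment is FLAG ChIP in untagged cells alongside your tagged line, since input doesn't control for nonspecific pulldown and IgG can miss it. Add FLAG-tagged nuclear GFP at a similar level to test general stickiness. Start with qPCR in three replicates at about ten peaks, a few equally active genes without peaks and a silent region. If either control gives similar enrichment, I'd drop the binding claim and pursue the metabolic explanation.

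If the enzyme clearly exceeds both, sequence those controls and confirm the surviving peaks with an endogenous antibody or knock-in tag, checking that depletion removes the signal. Then rescue the knockdown with wild-type, catalytically dead and nuclear-excluded versions. Failure of an active, nuclear-excluded enzyme to restore the transcripts, despite restoring glycolysis, would be good evidence for a nuclear role.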